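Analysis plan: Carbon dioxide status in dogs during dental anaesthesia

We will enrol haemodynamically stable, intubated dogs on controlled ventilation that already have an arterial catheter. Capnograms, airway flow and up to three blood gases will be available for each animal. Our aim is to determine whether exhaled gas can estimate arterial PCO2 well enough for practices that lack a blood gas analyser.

The index measurement will be PCO2 at the end of the first 4-second expiration after a 10-second end-inspiratory hold. Arterial blood and ordinary end-tidal PCO2 will be taken just beforehand. Holds will be well separated, and breaths showing effort or lacking a plateau will be excluded.

We will use the index value without scaling it for dead space. Ordinary breaths underestimate PaCO2, but that deficit is not a constant dilution. The manoeuvre appears to let alveolar gas approach venous levels and slow compartments drain. In human adults it eliminates the mean deficit, even in non-severe acute respiratory distress syndrome, so further correction would inflate the estimate.

Our working expectation is therefore a bias of +1 to +2 mm Hg and a standard deviation near 3. These values have a narrow basis in people and need testing in dogs.

For both ordinary and index readings, we will subtract PaCO2 and report the mean difference ±1.96 standard deviations, accounting for repeats within dogs. Bias and scatter will be judged separately. In healthy lungs only bias may improve, so we will also evaluate ordinary end-tidal PCO2 plus 5.5 mm Hg.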